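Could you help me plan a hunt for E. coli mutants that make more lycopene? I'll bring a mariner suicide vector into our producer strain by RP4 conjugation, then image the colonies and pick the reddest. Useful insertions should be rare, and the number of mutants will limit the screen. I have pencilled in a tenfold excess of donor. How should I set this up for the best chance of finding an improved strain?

Change the vector first. Your chance of a hit depends on how many independent mutants you recover, and that donor excess will cost you much of your recipient population. RP4's transfer machinery harms cells without entry exclusion, which your vector doesn't provide.

Clone constitutively expressed trbK, RP4's exclusion gene, between the transposon ends. This protects recipients and yields tens of times more E. coli mutants at your ratio. Mate for 5 hours at 30°C on LB agar, select against the donor, and size the colour screen from the absolute mutant count, allowing for siblings.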